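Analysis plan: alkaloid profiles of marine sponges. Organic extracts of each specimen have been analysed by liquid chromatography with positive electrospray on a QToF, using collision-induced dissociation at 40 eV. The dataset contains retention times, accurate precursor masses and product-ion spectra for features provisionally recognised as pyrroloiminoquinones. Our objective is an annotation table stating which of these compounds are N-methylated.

Features will be annotated "putative N-methyl" when the precursor formula and class-specific core fragments both exceed those of the unmethylated parent by CH₂ (14.0157 Da), after other carbon-bearing substituents are considered, or when they match an N-methyl reference spectrum. Equivalent evidence for a methyl-free structure will give "putatively unmethylated". All others will remain unassigned.

Losses of •CH₃ and CH₄ will not determine annotations, because methyl-free pyrroloiminoquinones can also produce them, apparently through core rearrangement. Since this procedure is unvalidated, we will check that it distinguishes methyl-free makaluvamine I from N-methylated makaluvamine A.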